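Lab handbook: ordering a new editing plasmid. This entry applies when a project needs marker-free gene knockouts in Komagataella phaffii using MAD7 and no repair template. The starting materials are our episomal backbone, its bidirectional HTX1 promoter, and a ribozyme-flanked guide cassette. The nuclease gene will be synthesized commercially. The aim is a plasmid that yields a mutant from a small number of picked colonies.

1. End the MAD7 reading frame with the K. phaffii Set7 nuclear localization signal, removing the intervening stop codon. The SV40 signal familiar from Cas9 usually gives hardly any MAD7 mutants. Do not stack the two, as that is untested.
2. Specify an exact human-codon sequence validated with Set7, and prohibit reoptimization. Different human versions range from poor to excellent. The fallbacks are comparing several versions or using the developer's E. coli-optimized gene.
3. Treat gene and signal as one part. Host codons are no safe upgrade, since they can fail entirely with Set7 while giving some editing with SV40.
4. Use the developer's E. coli guide scaffold, although this choice matters less.
5. Target GUT1 first, because these preferences rest on one locus and vector system. Score 40–70 random colonies for poor glycerol growth and sequence several. If editing is low, revisit steps 1 and 2 as well as the guide.
6. Transform empty vector alongside. A much lower yield with MAD7 suggests toxicity, though it does not prove it.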